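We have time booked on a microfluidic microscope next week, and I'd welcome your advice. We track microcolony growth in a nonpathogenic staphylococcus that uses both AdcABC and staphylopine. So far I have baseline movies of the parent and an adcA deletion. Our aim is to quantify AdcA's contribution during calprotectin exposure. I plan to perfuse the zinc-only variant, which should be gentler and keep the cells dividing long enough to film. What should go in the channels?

Perfuse wild-type calprotectin, and lower its dose for gentler treatment. The variant changes which metals reach the cells: unbound manganese and iron apparently interfere with staphylopine's zinc delivery, potentially producing an adcA defect absent under native protein. Give both strains a dose range and protein-free channels, all with identical background metals. Calculate R as treated over untreated microcolony expansion, then report 1 − R(mutant)/R(parent) by dose. This effect has little direct evidence behind it, so use any spare channels to test the variant under flow, analysing it as its own environment.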